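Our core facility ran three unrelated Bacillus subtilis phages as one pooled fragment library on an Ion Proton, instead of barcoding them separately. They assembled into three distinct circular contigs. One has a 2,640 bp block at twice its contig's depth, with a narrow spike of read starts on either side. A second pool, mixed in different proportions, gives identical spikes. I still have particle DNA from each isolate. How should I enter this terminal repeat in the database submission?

Enter 2,640 bp as a likely minimum, and mark both ends as approximate.

Pooling does not change what a spike measures, which is where library fragments stop. If the outermost DNA is poorly recovered, the spike and the depth change shift inward together. Your second pool went through the same preparation, so it could inherit the same offset. Ion Torrent fragment libraries can fall short by about 75 bp at one end while getting the other right. That figure rests on little evidence and may differ for your setup, so mention it as a possible shortfall at either end, without adding it or treating it as a ceiling.

To get exact coordinates, use that isolate's unfragmented particle DNA directly as a Sanger template. Place a primer within the repeat, 150–250 bp from each spike and pointing toward it, and read well beyond the spike. When one repeat copy runs out, the trace drops to about half height and shows an extra, untemplated A. The preceding base is the terminus. Do this on both sides, then recalculate the length.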